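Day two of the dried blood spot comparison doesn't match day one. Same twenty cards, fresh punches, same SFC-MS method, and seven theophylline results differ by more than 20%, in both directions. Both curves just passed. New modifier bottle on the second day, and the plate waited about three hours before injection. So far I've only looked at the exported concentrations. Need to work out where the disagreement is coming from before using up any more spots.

My best bet is inconsistent integration or internal standard response, since a bad stock would push results one way. Before punching anything, I'll overlay both days' chromatograms for the seven and a few that agreed, checking baselines, retention and peak shape, then plot analyte and internal standard areas separately against injection order.

The new modifier could have shifted retention, clipping peaks or merging theophylline with paraxanthine, a caffeine metabolite that shares its usual 181 to 124 transition. Bad integration means reprocessing both days with one set of rules, while lost resolution means remaking the modifier and checking a mixed standard. Isolated odd internal standard areas would suggest pipetting or injection, and general scatter would send me to the make-up flow and spray. The spray can pulse in nearly pure CO2, so if only early peaks scatter, I'll try a higher starting modifier percentage, provided paraxanthine stays resolved.

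Next come the curves, since two marginal fits can disagree in opposite directions at each end. I'll plot percentage difference against concentration and compare intercepts, residuals and QCs under the same weighting, usually 1/x². If the seven are all low, I'll look at carryover and the quantification limit. I'll also check the plate map for swaps.

The three-hour wait is less likely to matter, because an internal standard added at extraction should correct for evaporation. That leaves the punches, so I'll inspect the cards for edge punching and small, smeared or layered spots.

If the data don't settle it, I'll reinject any surviving extracts from both days in triplicate, in one randomised run with calibrators and QCs, keeping the plate sealed and cool. Scatter within a well implicates the instrument. If the two days now agree, the original measurement or calibration was at fault. If they reproducibly differ, it's the punch, extraction or extract storage.

Only then will I use more spots, starting with six central punches from spare QC spots, extracted with identical timing and aiming for a CV below 15%. Thirteen of twenty is just one short of the usual reanalysis criterion of two-thirds within 20%, so this could be general imprecision, with nothing special about day two.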